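Can adding more of a compound make it seem weaker? When soap-like molecules push a fluorescent dye off bacterial lipids, the glow first rises with dose and can then decline. The dye probably becomes caught and quenched in mixed clusters.

Likewise, a plant extract that makes cell membranes leaky at modest doses can seem gentle at the highest, possibly because the damaging components settle out. For either clump-prone material, testing only the top dose understates what it can do.

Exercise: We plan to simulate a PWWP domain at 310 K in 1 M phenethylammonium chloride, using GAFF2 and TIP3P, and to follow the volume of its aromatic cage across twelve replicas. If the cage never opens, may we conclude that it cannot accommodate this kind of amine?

Solution: This is another test at one high dose of something that might associate. The amine stands where the soap or extract stood, and opening replaces glow or leakage. If its rings collect in stacks, a receptive cage could seem unresponsive, so the conclusion is unsafe.

Do not argue that cations must stay apart. Protonated isoindoline π-stacks enough to prevent even mixing under comparable conditions. To learn whether this amine does too, look for long-lived clusters and a strong ring-centre radial distribution peak at 3.5–6 Å. If they appear, borrow the correction that disperses isoindoline: uncharged ring-centre dummies interacting only with one another, initially with Rmin = 12 Å and ε = 0.0001 kcal/mol. Check for even mixing, then remeasure the cage.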